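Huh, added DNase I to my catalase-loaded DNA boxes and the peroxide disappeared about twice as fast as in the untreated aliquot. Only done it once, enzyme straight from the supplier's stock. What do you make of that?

It could be that digestion freed the catalase, but I'd first suspect something that came in with the DNase. Peroxide is small enough to pass through ordinary origami walls, so opening the box needn't help much, and a twofold difference in one run could also be handling. Supplier stocks typically bring glycerol and calcium with them, and cruder preparations can carry other enzymes. Catalase is so fast that even a trace would matter. If only the treated aliquot got reaction buffer or a spell at 37 °C, that could also explain it.

The quickest check is to add the same amount of DNase to peroxide with no boxes present. If the peroxide disappears, switch to a purer, recombinant DNase. On the same run, compare boxes with DNase against boxes with its storage buffer, and do that same pair with free catalase. Use triplicates with matched volumes, temperature and incubation time. If free catalase speeds up too, the effect has nothing to do with the box, and may just be added protein or glycerol keeping a dilute enzyme active and off the plastic. Putting 0.1 mg/mL BSA in every tube should even that out.

Digest before adding peroxide, for around 30 minutes at 37 °C with magnesium and about 0.5 mM calcium, and check on a gel that the boxes have really gone, because compact origami can be slow to digest. If you follow peroxide at 240 nm, this also stops the changing DNA absorbance from distorting the slope. Compare initial rates at about 10 mM peroxide, since bubbles and enzyme inactivation spoil the later readings.

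If only the boxed catalase speeds up, and the gain tracks digestion, then the DNA really was holding it back, through restricted access, tethering or aggregation. That would be worth following up by opening the boxes or releasing the enzyme with strand displacement, if your design allows it, as that tests the idea without any nuclease.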